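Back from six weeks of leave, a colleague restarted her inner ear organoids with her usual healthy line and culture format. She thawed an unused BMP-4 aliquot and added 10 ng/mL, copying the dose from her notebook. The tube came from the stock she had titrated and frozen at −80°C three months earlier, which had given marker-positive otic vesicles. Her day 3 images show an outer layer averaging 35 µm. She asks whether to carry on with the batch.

She should carry on, and reusing her dose was sound. A notebook concentration becomes unreliable when the protein behind it changes, since a different lot or supplier can reportedly shift the requirement by as much as sixteenfold. Had she opened a new preparation, this review would ask for a series from 0 to 20 ng/mL, with the dose chosen to bring the day 3 outer epithelium closest to 36 µm.

Her tube, however, came from the very stock on which she established 10 ng/mL. It had stayed at −80°C and was only halfway to its six-month replacement date. She also kept the same cells and format. Her 35 µm reading fits comfortably with the target, given a standard deviation of about 6 µm. Repeating the titration would spend cells and time on a question she has already answered.

Not every lab has found thickness a dependable guide, so she should keep her routine check around day 21 for vesicles expressing CDH1, TFAP2A, SOX10, SOX2 and SIX1. Her plan needs no changes.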